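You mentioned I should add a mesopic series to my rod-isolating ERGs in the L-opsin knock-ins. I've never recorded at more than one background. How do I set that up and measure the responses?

Run your usual rod-isolating stimulus at several mean luminances, keeping contrast and timing constant. I'd start with 0.1, 0.3, 1, 3 and 10 photopic cd/m², plus your usual background.

1. Scale all LED means and modulations together, then check output and rod isolation at each level. Neutral density filters are better for the dim end if the LEDs become nonlinear.

2. Dark adapt overnight, dilate the pupils and hold the mouse at 37 °C. Keep red light minimal or use infrared, because these cones are unusually red sensitive.

3. Work from dim to bright, adapting for about two minutes per step and saving your usual number of sweeps individually.

4. Record a cone-isolating response at the brighter levels to help judge cone intrusion, and one unmodulated run to measure noise.

5. Check polarity. At 3 and 10 cd/m², the rod trace can resemble an inverted cone response, so you'd pick the wrong peaks. This varies between labs, so compare yours with the dimmest rod trace and the negated cone trace.

6. For sine flicker, take Fourier amplitude and phase at the stimulus frequency, trusting phase only when amplitude is about three times that of neighbouring bins. For noise, cross-correlate rod excitation and response, then measure the first trough and following peak of normally shaped traces.

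7. Plot amplitude and timing against log luminance for each mouse, showing any inverted levels separately.

Pilot two animals to check that the series fits within one anaesthetic dose. A dip with an abrupt timing change can reflect a handover between pathways, so add levels around it if you see one.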